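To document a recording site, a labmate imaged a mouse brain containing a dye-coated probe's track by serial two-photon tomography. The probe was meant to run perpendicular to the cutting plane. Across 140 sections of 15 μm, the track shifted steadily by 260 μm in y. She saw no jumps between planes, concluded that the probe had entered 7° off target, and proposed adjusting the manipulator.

Our review advises leaving the manipulator alone for now. Under 2 μm of drift per cut could produce that whole angle without visible jumps, and tissue registration cannot separate the two explanations. She should embed the next brain with plentiful fluorescent spheres about 90 μm wide, whose cross-sections share a lateral centre. After matching centres across sections, she should fit every plane's offset d simultaneously by weighted least squares, holding one at zero. The track's angle is then arctan[(Δy − Δd_y)/Δz]. Without an independent reference, the present 7° remains unverified.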